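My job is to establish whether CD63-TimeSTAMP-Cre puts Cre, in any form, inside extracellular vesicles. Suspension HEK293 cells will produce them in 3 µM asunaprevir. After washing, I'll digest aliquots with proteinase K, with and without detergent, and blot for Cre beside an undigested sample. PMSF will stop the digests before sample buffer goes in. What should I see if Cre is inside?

Digestion continuing during lysis is the familiar hazard, but the PMSF covers that.

I do notice that a self-cutting linker is inhibited during packaging, and reactions suspended that way needn't recover. This one doesn't: for unknown reasons, washed vesicles keep nearly all their Cre on CD63. Anyone needing it free should produce without asunaprevir.

To mislead me, though, that would have to affect my question, and I'm asking only about location. An intact membrane excludes proteinase K whether the Cre behind it is tethered or loose.

I expect a Cre signal that survives protease alone and disappears when detergent is included. The fusion may shift if CD63's outer loops are clipped, but protected Cre counts at any size. I'll run it as planned, drug included.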